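# Cycloheximide prevents detectable recycling of Fur4 to the yeast cell surface

When following a membrane protein after endocytosis, it is usual to add cycloheximide and assume that recycling continues without translation. For the uracil permease Fur4 in *Saccharomyces cerevisiae*, the drug prevents detectable recycling. In the ESCRT mutant *vps37Δ*, Fur4-GFP internalized during carbon starvation returns to the plasma membrane within an hour of glucose refeeding, and uracil uptake rises. With 0.1 mg/ml cycloheximide added at refeeding, no return is detected. The cause is unknown.

This holds for plasmid-expressed Fur4-GFP in starved and refed *vps37Δ* cells. It isn't established for native Fur4 levels or for other cargoes, mutants, inhibitors, doses or organisms.

To measure recycling, use promoter shutoff and leave out the drug. Induce Fur4-GFP from a galactose promoter for 90 minutes, add glucose for 20 minutes, and starve the cells of carbon for 60 minutes. Then restore glucose and follow surface fluorescence and uracil uptake for an hour. This reveals recycling in *vps37Δ* that goes undetected with cycloheximide. Wild-type cells show no return, so they cannot serve as your positive control.

Normal clearance in cycloheximide also doesn't guarantee normal trafficking. When 40 µg/ml uracil triggers endocytosis without the drug, Fur4-GFP stays visible at the surface longer in cells lacking the deubiquitinating enzyme Ubp2 than in wild type. When cycloheximide is the trigger, both strains lose uracil uptake at the same rate.

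To distinguish slow internalization from increased recycling in such a mutant, start by adding 0.1 mg/ml cycloheximide after shutoff and comparing clearance with wild type. A delay that persists points to slow internalization, while one that disappears points to recycling. This reading is provisional because it assumes that the drug blocks recycling in your unstarved mutant, and an internalization defect specific to uracil would also disappear. Check that a known internalization mutant still clears slowly. Also compare your mutant with wild type in uracil plus cycloheximide, where a delay points to slow internalization. Return in the drug-free assay supports recycling, but its absence is inconclusive because Fur4 may reach the vacuole during starvation.

Before using cycloheximide with your own cargo, shut off synthesis and internalize the cargo in a strain that recycles it. Include a non-recycling strain to control for leftover synthesis. Split the recycling culture and image recovery for an hour with and without the drug. If neither half shows return, the check is uninformative, so change the strain or conditions. If both recover equally, cycloheximide remains suitable for a chase but won't serve as a recycling block. If the cargo returns only without the drug, leave cycloheximide out of your recycling assays.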